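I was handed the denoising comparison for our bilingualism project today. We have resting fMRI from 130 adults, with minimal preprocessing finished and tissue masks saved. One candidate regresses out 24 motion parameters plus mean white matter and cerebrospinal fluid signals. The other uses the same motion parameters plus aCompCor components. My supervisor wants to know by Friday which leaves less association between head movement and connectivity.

I will run each candidate once and compare them with a paired participant bootstrap.

Is one pass enough? It wouldn't be with ICA-AROMA in the chain. ICA begins from a random guess, so different components get removed each time, and following it with DiCER magnifies the differences. I would then need about ten complete reruns to see whether the ranking held.

But my regressors are motion parameters, tissue averages and principal components from saved masks. Those are all determined by the inputs. Ten passes would just give me ten copies of the same connectivity matrices.

So I'll correlate each edge with mean framewise displacement across the 130 people, and summarize those QC-FC values by their signed mean and median absolute value. What remains uncertain is who happened to be recruited. For that, I'll resample people, using the same draw for both candidates, and take a 95% interval on the difference. I'll also check distance dependence and make sure the familiar networks survive cleaning. Friday looks manageable.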